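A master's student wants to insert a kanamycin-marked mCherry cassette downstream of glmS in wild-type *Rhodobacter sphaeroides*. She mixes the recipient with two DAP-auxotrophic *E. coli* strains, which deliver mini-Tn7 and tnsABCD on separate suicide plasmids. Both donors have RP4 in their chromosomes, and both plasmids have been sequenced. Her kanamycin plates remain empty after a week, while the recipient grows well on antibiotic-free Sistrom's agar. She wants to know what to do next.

**Question 1. Do the empty plates mean that Tn7 cannot work in this strain?**

No. Triparental delivery can fall below detection in wild-type *R. sphaeroides* even with sound plasmids and healthy cells. An identical repeat might succeed, but it could easily cost another week.

**Question 2. What should she add to the next mating?**

She should add a DAP-auxotrophic strain carrying an RP4 helper such as pEVS104. It looks redundant, yet it can recover integrants, for unknown reasons. With washed cultures at OD600 3, she can start with 1 mL recipient, 200 µL transposase donor, and 400 µL each of transposon donor and helper. She should mate on DAP agar at 30°C, trying four hours and overnight, then plate everything selectively without DAP. Evidence is sparse, so a helper-free control is worthwhile.

**Question 3. How can she raise recovery further?**

She should first establish a spectinomycin-marked pBBR1 plasmid constitutively expressing tnsABCD in the recipient, because transient expression is probably insufficient. After mating in the cassette, she grows integrants unselected for a day, patches twenty for spectinomycin sensitivity, and confirms the junction by PCR.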